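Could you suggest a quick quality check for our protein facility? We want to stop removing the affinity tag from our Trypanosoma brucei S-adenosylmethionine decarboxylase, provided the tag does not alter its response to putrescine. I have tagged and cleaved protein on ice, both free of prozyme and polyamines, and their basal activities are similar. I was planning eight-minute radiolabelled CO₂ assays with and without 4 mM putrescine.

First give each protein two hours at 37°C, capped and without substrate, in parallel tubes with and without 4 mM putrescine. Even that much activator appears to work slowly, so eight minutes straight from ice could understate both responses and hide a difference. The warming reportedly leaves unstimulated activity intact.

Then add warm substrate, keeping putrescine constant, and compare the two proteins' blank-corrected ratios of stimulated to basal rate. Evidence for the timing is limited, so confirm for each construct that a third hour adds nothing and that the basal rate holds.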